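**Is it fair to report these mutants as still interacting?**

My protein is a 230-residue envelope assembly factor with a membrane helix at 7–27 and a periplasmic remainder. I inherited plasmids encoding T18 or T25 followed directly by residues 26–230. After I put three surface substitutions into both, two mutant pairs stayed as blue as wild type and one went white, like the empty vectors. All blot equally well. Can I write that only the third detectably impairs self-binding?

**Best answer**

Your inserts begin at residue 26, which leaves out essentially the whole membrane helix. With nothing to export them, these fusions sit in the cytoplasm.

Unchanged blue spots deserve suspicion when a periplasmic domain is still tethered to the membrane, where defective mutants can keep signaling strongly. The remedy is to drop the tether, and your plasmids already lack it.

Read the plates as you proposed. Repeat with fresh transformants, show the controls and blot, and report one substitution that impairs self-binding and two with no detectable effect in this assay.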